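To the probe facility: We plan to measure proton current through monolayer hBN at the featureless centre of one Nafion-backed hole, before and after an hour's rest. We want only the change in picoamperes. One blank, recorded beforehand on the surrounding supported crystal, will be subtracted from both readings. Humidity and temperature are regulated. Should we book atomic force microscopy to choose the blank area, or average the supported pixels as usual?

Reply: Drying during the wait would be the obvious concern, but your regulated chamber covers that.

Your blank does assume that a solid floor blocks every route. A sideways passage to an opening can defeat that assumption. In monolayer hBN, a wrinkle reaching a polymer-backed hole can carry real proton current over the substrate, probably through water beneath it. Your average could include such a line and come out high, which would matter if you wanted absolute currents or a ratio.

However, you are subtracting the same number from both readings and then taking their difference. Whatever a wrinkle contributes to that number cancels exactly, so tracing wrinkles cannot change your answer. Skip the extra booking, average the supported pixels, and report the change in settled current in picoamperes.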